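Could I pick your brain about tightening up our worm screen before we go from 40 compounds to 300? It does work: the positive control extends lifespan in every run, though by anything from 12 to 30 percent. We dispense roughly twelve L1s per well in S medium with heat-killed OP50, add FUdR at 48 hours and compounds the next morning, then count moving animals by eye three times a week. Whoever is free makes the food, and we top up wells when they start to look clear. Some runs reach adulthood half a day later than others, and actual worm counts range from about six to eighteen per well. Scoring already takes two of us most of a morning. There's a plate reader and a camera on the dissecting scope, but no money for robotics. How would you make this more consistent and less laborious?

I'd fix the food first, since variable batches and topping up by eye probably explain much of the spread in both timing and effect size. Then replace live counting with short videos.

1. Make one large food batch with a fixed heat treatment, plate some to confirm killing, and freeze single-use aliquots at a set density. Heat-killed food can leave larvae so little margin that halving it causes dauer arrest, so your slow runs may be slightly underfed. To check, test each new batch against the old at half, normal and double strength, and choose a ration comfortably above the lowest at which even your fullest wells mature on time.
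2. Feed a fixed amount on a schedule. Follow OD600 on a pilot plate to choose an interval that prevents clearing. Keep reading it during the screen to flag compounds that reduce feeding.
3. Standardise the hatch time after bleaching, and add FUdR at a confirmed late L4 stage, with compounds a fixed time later. At 48 hours, slower runs are getting it younger.
4. Keep the L1s mixed while dispensing, but accept some spread, because six to eighteen is about what random sampling gives with a mean of twelve. Record starting counts and set exclusion limits beforehand.
5. Shake each plate, then record five to ten seconds per field under fixed lighting, covering several wells if resolution allows. Frame differencing in Fiji can detect movers. Check it against manual counts on a few plates. If filming is no quicker, count by eye at just baseline and two or three late ages, around 50 to 90 percent control mortality.
6. Use four to six wells per compound, spread across plates, each with its own vehicle and positive controls. Fill the edge wells with liquid only, seal against evaporation, and compare within plates, treating the well as the replicate.

Before scaling up, run two or three control-only trials to check that your replication reliably detects the positive control at its weakest. Then screen in staggered batches of 50 to 75 compounds, and save full, blinded survival curves for retesting the best 10 percent.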